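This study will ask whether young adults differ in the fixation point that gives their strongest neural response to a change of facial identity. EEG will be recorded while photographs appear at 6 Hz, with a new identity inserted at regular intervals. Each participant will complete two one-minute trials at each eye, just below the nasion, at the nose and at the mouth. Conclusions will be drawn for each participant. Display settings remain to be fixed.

Face height will be set at 7°, since individual detection plateaus near 6.7°. We will not shrink faces to bring all features near the fovea. At 3°, the identity response is so weak that only about one adult in seven would be significant throughout, and noise could masquerade as preference.

For recruitment, we will estimate complete detection conservatively as p^k. With p = 0.85 and k = 5 positions, this gives about 44%.

Oddball harmonics will be selected from the group spectrum, leaving out base-frequency multiples. For every participant and position, segments centered on those harmonics will be summed and occipitotemporal channels pooled. Detection will require (target amplitude − noise mean)/noise SD to exceed 1.64. Noise will come from 20 surrounding bins, excluding the adjacent and two most extreme bins. The base response will verify synchronization only.

Preferences will be analyzed only if most participants are significant at every position. A position will be flagged when its baseline-corrected amplitude exceeds the participant's median by 2.5 scaled median absolute deviations, then checked in a repeat recording. Any advantage below the nasion will be treated as exploratory because existing support is limited.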